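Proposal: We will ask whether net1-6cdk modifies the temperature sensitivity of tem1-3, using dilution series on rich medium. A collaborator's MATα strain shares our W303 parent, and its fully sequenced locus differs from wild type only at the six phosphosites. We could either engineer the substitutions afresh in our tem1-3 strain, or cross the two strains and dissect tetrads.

Review: A borrowed allele makes me ask whether the protein carries anything besides the change under study, because attachments can disturb its contacts and distort a mutant phenotype. With this allele the stakes are real. A TEV-9Myc version reportedly worsens some mitotic exit mutants that the untagged version suppresses, by an unknown mechanism.

That problem requires an attachment, however, and your sequence shows that there is none. Engineering the locus again would give you the same protein.

Go ahead with the cross. Germinate at 23°C, follow the unmarked allele by PCR or sequencing, and spot several double mutants beside single-mutant siblings, at temperatures bracketing the tem1-3 growth limit.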